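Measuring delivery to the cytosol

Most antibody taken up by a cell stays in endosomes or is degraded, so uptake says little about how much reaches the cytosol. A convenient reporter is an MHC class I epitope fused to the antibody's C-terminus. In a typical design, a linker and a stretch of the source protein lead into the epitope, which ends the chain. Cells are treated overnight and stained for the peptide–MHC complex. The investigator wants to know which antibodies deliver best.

An epitope that ends the chain can load surface MHC-I while the antibody remains outside, falsely reporting delivery. Keep about 15 native residues upstream, and continue the native sequence for 13–16 residues downstream. This tail blocks external loading and makes presentation depend on cytosolic cleavage. Use at least seven residues, since shorter tails can prevent presentation even after uptake. These lengths rest on one epitope and one antibody platform, so try several. Keep the strongest construct that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C.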